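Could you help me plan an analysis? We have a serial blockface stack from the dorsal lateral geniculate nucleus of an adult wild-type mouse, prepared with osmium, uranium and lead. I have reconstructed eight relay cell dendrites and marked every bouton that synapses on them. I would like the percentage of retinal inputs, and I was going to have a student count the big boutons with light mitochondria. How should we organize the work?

Your images arise from metal deposited in all cells, whatever their origin. Interneuron dendritic terminals, called F2 boutons, can come out as big and light as retinal ones, so your student could overcount. Vesicle shape and synaptic symmetry may be too poorly resolved to help.

First, score mitochondria through consecutive sections as pale, dark, ambiguous or absent. Ignore size, since a cutoff loses small retinal boutons. Keep boutons without mitochondria in the total, N, and inspect their axons.

Spend most of your effort on the pale and ambiguous boutons. Search each entire surface, and call any that both makes and receives synapses F2. Trace the others. A parent dendrite with presynaptic sites indicates an interneuron, while an axon with consistently pale mitochondria supports retinal origin.

With R passing and U unresolved, report a putative retinal fraction of R/N to (R+U)/N, by branch order and dendrite type. Experience differs between labs, so check and state how many of your pale boutons proved to be F2.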